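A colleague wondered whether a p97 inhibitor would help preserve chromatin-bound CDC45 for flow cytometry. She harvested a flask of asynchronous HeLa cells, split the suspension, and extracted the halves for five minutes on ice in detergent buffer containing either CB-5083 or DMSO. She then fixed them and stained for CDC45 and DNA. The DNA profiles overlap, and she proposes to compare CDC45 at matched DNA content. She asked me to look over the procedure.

Her comparison is sound. Overlapping DNA profiles can mislead when living cells spend hours in a p97 inhibitor, because all phases may stall together and keep their proportions. That situation calls for labelling with EdU beforehand and following the labelled cells' DNA content. Her cells, however, came from one flask and first met the drug during extraction, so they had identical cell-cycle histories. She should apply the same DNA gates to both halves, subtract background staining, compare median CDC45 intensities, and repeat with independent flasks.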